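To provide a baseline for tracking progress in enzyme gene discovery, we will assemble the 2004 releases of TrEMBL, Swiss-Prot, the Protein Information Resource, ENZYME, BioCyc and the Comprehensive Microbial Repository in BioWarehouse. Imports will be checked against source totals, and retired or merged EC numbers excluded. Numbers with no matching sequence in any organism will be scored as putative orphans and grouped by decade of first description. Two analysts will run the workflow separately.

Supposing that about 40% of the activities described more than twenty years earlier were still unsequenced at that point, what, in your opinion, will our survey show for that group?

An EC number is assigned to a characterised catalytic activity, and no sequence is required. Many older activities were described from extracts or purified proteins without anyone identifying the gene. Your survey finds these by asking whether each valid number is linked to a sequence in any of the pooled databases. One link from one organism is enough to remove it from the list. Checking import totals guards against lost records, excluding retired and merged numbers removes spurious orphans, and the second analyst helps catch workflow errors.

The query does measure annotation, so an enzyme whose sequence appeared only in a paper, or was deposited without its EC number, will look like an orphan. Could such cases make up most of the list? On your supposition, 40 of every 100 older activities are truly unsequenced and 60 have sequences. For false orphans to outnumber real ones, more than 40 of those 60 would have to lack a link in every source and every organism. The databases share annotations and so share some omissions, but a two-thirds failure rate is implausible when EC assignment is a routine part of Swiss-Prot curation and many activities have been sequenced in several species. An illustrative miss rate of 5–15% would raise the apparent orphan share to 43–49%, with more than four-fifths of the list still real. Sequences wrongly given an orphan's EC number would push the figure slightly the other way.

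The survey should therefore show roughly 40% of the activities described before about 1984 as putative orphans, probably somewhat more, with close agreement between the analysts. The individual decades may differ around that pooled figure. Most entries will be real gaps in knowledge, and the list will be a sound baseline for tracking later gene discovery.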